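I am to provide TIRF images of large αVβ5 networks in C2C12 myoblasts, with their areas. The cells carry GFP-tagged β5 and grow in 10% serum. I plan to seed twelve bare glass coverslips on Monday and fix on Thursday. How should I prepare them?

Good antibodies against mouse β5 are scarce, but the tag spares me that problem.

I do have to pick a surface that builds a large structure to a deadline. My instinct is to use the receptor's ligand, yet knowing what a receptor binds doesn't tell me how soon it will assemble into anything big. Here that ligand is vitronectin, on which large networks take about ten days. Thursday would leave me with focal adhesions and little to measure.

Fibrillar collagen I gives networks in one to three days, for unknown reasons. The comparison isn't quantified, so I'll pilot both coatings at 24, 48 and 72 hours. On ice, I'll mix eight volumes of 3–4 mg/mL collagen with one each of 10× DMEM and 10× reconstitution buffer, check for pH 7.4, spread it very thinly, and polymerize it for 30 minutes at 37 °C in 5% CO₂. Most of a network lacks clathrin, so I'll draw my outlines from β5 and stonin1 and measure clathrin plaques separately.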